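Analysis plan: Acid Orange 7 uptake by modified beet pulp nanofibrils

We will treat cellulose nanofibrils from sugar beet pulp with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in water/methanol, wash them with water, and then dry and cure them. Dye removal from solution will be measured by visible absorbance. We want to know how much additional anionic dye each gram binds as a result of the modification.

Use pH 8 as the default for the reaction, and confirm silane retention before collecting dye data. For at least one nanofibril type processed in this order, the conventional pH 4 leaves virtually no silane, whereas pH 8 yields positive fibrils whose silane survives washing. An uncoated batch could lead us to dismiss a useful modification. Since beet fibrils may behave differently, we will begin on a small scale.

1. We will prepare pilot batches at pH 8 and pH 4. Each gram of dry cellulose requires 33 g of 3 wt% suspension in 133 mL methanol, plus 83 mL of 42 wt% silane solution in 333 mL water.

2. Each silane solution will be set to its pH, mixed at room temperature for 2 h, and stirred with the fibrils for 24 h.

3. The solids will be centrifuged, washed well with water, freeze-dried and cured at 130 °C for 2 h, then washed with water and ethanol.

4. Acceptance requires both a positive zeta potential and alkyl infrared bands near 2850 and 1467 cm⁻¹ that stand out against untreated fibrils. No batch will be scaled up without both.

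5. Accepted and untreated fibrils will be shaken with a range of dye concentrations, in triplicate at one fixed pH and ionic strength, until absorbance is steady.

6. Samples will be centrifuged and read against dye-free fibril blanks. The pH 8 route produces particles of around 10 µm in the fibrils for which it is established, and any in ours could scatter light.

7. Uptake will be calculated as q = (C₀ − Cₑ)V/m, from the initial and equilibrium concentrations, liquid volume and dry sorbent mass. We will report treated minus untreated uptake at matched equilibrium concentrations.

If the pH 4 pilot is accepted, the main batch may be made that way. Otherwise, we will make it at pH 8 as soon as that pilot meets both criteria.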